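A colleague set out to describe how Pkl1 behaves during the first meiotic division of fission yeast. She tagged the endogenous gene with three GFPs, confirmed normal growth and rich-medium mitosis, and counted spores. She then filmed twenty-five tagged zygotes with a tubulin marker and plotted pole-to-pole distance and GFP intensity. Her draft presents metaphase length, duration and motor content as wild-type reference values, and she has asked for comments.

The values cannot yet be called wild type. A motor fusion that passes all three checks should still be expected to lose some function in meiosis I. With Pkl1-3×GFP, metaphase runs longer on a shorter spindle, and microtubules protrude during anaphase B in practically every zygote. Pole-to-pole plots miss the protrusions, and spore counts stay high because division usually finishes anyway.

She should film tagged and untagged strains side by side in three conditions: mitosis in rich medium, mitosis on the mating pad, and meiosis I. The second shows how much the medium contributes. Stacks every minute for three to four hours will capture breakdown. She should then divide each trace into assembly, plateau and elongation, and compare duration, length, velocity and protrusion frequency within each.

Motor content belongs in a phase where the strains agree, most likely the last minute of assembly. It should be normalized to tubulin and reported as possibly differing from native levels. The metaphase reference length and duration should come from the untagged zygotes.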